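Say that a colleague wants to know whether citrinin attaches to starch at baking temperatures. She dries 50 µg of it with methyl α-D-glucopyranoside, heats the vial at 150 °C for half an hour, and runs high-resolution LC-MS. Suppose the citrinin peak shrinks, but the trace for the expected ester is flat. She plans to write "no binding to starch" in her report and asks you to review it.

That conclusion doesn't follow. Methyl glucoside leaves no more than traces of identifiable citrinin conjugates, although heated and digested starch gives detectable ones. She should repeat the work with soluble starch at 140 °C for an hour, followed by heat-stable α-amylase at 95 °C for half an hour. Her search must also go beyond the intact ester to products lacking both water and CO₂, at m/z 369.154 and 531.207. Have her digest heated starch, equally spiked just beforehand, alongside it, and report binding during heating if the peaks belong mainly to the co-heated sample.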